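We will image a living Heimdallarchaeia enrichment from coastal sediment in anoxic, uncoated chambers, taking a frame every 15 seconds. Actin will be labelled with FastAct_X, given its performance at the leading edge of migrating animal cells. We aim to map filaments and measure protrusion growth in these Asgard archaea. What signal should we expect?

This carries a binding reagent across a great evolutionary distance. Recognition rests on local details that relatives need not preserve. Primers made for a reference mycoplasma, for instance, miss a divergent gene copy in field strains, along with any mutations in it. Your probe could similarly miss this actin and make the cells seem poor in filaments.

I would suspect a faint signal, though only a pilot can settle it for your lineage. In Lokiarchaeum ossiferum, FastAct_X and SiR-actin scarcely label, probably for lack of affinity, while original FastAct shows bodies and moving protrusions. Begin with the original at 1:1,000 for at least three hours, testing FastAct_X beside it. Because the original seems to halve protrusion growth speed in Lokiarchaeum, reserve staining for localisation and measure rates in unstained cells.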